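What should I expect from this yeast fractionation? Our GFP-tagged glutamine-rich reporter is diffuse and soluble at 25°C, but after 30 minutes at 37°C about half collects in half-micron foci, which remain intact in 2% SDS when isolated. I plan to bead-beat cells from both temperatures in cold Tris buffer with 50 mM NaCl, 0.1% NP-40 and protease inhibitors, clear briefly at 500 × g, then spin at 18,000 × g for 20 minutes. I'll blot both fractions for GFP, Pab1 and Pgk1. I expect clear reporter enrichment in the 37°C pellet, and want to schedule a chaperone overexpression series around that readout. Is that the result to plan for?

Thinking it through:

The first concern is that heat-induced foci can be reversible condensates that dissolve on dilution into cold buffer. These foci, however, survive isolation and 2% SDS, so Tris with 0.1% NP-40 is very unlikely to disperse them. Size is also favourable. Dense protein particles half a micron across should sediment readily at 18,000 × g in 20 minutes, while a brief 500 × g spin should remove few beyond those trapped in unbroken cells and debris.

The opposite concern is that the soluble reporter could aggregate in low-salt lysate and obscure the difference. Nothing described suggests that it does, and the 25°C sample would reveal it directly. Pgk1 will show carryover of cytosol or intact cells. Pab1 may stay largely soluble, since 37°C is a mild heat shock, so its absence from the pellet would not indicate a failed fractionation.

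That leaves detection. Material that resists SDS can stay in the gel well, making a full pellet look empty. Many glutamine-rich assemblies that withstand SDS at room temperature dissolve on boiling, although long polyglutamine aggregates may not. The sensible precaution is to boil the samples and, on the first blot, transfer the stacking gel too, checking whether GFP is retained at the top. Substantial signal there would call for dissolving the pellets in formic acid before quantification.

Clear reporter enrichment in the 37°C pellet is therefore the likely result, though the recovered share need not match the half seen by microscopy. The fractionation can go ahead, and it is reasonable to schedule the chaperone series around it.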